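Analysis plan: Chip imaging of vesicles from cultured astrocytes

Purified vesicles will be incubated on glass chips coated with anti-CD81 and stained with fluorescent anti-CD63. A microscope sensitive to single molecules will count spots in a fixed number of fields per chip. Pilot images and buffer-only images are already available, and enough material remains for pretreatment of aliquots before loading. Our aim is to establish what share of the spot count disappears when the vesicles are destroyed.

Choice of control. The disrupted reference will be prepared by prolonged sonication without detergent. A spot requires only that an object bind through CD81 and display CD63, so a patch of membrane can score just as a vesicle does. In bead assays built on the same requirement, Tween-20 at up to 15% can raise the signal to nearly three times its starting level, probably by generating additional patches with both proteins. Using it here could make a sound assay appear nonspecific. Brief sonication may also leave such patches.

Procedure.

1. We will divide a single preparation into replicate aliquots of equal volume and concentration.
2. Aliquots will receive 0, 5, 10, 20 or 30 minutes of sonication at fixed power, with cooling throughout.
3. Equal inputs will be loaded alongside buffer-only chips, at a dilution that keeps spots well separated even if their number increases.
4. Staining, exposure and spot thresholds will be identical for all chips.
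5. For each duration, we will compute R = (treated spots − blank spots)/(untreated spots − blank spots), using mean counts per field.
6. The working duration will be the shortest at which R levels out near zero. We anticipate about 20 minutes.
7. Separate single-protein assays will test whether CD81 and CD63 remain recognizable after that treatment. These signals should persist. If either is lost, epitope damage could explain the drop, and we will revise the power or cooling.

Reporting. We will give 1 − R as the share of signal removed by disruption, together with the full time course. If R never approaches zero, we will report the control as unresolved.

Limits. The supporting evidence is slight, and fragmentation is an inferred explanation. Steps 2 through 7 will serve as our check that the approach transfers to chips and astrocyte vesicles.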